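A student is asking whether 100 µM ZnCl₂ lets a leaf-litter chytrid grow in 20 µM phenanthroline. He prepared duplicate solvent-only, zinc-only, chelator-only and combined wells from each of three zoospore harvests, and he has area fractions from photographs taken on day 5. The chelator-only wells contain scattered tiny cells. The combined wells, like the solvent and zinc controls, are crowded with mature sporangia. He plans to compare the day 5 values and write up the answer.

**1. When can a single measurement at the end of exposure give the wrong answer?**

It can mislead when the metal keeps spores alive but arrested. They then occupy about as little space as dead spores, and revealing the difference takes roughly four more days in plain medium.

**2. Could that be concealing the effect he is looking for?**

No. His combined wells already hold mature sporangia, so those spores developed with the chelator still present. The sporangia also show that the coverage reflects growth and is more than precipitate. His existing photographs answer his question, and he needs no further incubation.

**3. How should he analyze and report the data?**

He should proceed as planned, subtracting the chelator-only area fraction from the combined area fraction. He can test that contrast in a beta mixed model with zinc, chelator and their interaction, using harvest as a random effect. A clear positive difference means that zinc supports growth during exposure. It does not identify a zinc-dependent target, because zinc may simply bind the phenanthroline.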